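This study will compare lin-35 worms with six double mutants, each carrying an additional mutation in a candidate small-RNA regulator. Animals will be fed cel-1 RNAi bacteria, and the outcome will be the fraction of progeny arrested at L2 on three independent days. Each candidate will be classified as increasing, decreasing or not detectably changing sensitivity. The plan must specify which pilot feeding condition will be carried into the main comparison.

We will select a condition giving about 50% arrest in lin-35. Insisting on that target can discard a useful assay when only enhancement is sought, since a baseline near 5% can still reveal enhancers clearly. Our classification also includes decreased sensitivity, which would be hard to distinguish from a baseline near the floor, so the usual mid-range target applies. We will titrate on one feeding schedule, fix the condition nearest half-maximal arrest, and include single mutants and vector controls. Each double will be compared with same-day lin-35 plates using two-sided tests, adjusted for six comparisons.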